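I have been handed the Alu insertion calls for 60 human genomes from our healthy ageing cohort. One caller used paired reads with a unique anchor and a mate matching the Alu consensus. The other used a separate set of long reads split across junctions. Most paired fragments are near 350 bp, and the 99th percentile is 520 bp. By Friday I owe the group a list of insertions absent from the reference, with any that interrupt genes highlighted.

What else could produce these signals? Alu descends from 7SL RNA, so 7SL genes and pseudogenes can supply matching reads. RepeatMasker files them under srpRNA, which means a SINE/Alu mask would miss them. I'll extract the 7SLRNA annotations and discard every candidate within 200 bp. Few calls should go, but real coding insertions are so rare that a few false ones could dominate my highlights.

An unusually long fragment reaching into a reference Alu can also look discordant, suggesting an insertion hundreds of bases away. A small pad won't catch that. For calls resting on pairs alone, I'll mask 520 bp on both sides of every reference Alu and require two supporting fragments per side.

Fragment length has no bearing on my long split reads, so uniquely anchored ones bypass that mask. Otherwise I would sacrifice much of the genome. Unrelated repeats stay unmasked.

Neither width is proven best. I'll plot call density against distance to each annotation, by evidence type, and see where the excess ends. PCR will cover random calls from each caller, with the gene hits tested separately.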